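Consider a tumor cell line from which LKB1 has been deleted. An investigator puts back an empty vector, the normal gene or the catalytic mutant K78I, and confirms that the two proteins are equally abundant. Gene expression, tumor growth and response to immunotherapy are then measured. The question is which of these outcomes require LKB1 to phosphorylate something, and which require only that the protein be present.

Write an outcome as Y = B + S + f(a), where B is the knockout baseline, S is the scaffolding contribution, and f(a) is the effect of relative activity a, with f(0) = 0. Subtracting baseline and scaling gives

R = (mutant − vector)/(wild type − vector) = [S + f(a)]/[S + f(1)].

R is guaranteed to isolate scaffolding only when a is zero. For K78I, although it is called kinase-dead, a is reportedly near 0.1. If f saturates early, R approaches one even without scaffolding. If f needs high activity, R stays near zero. Thus K78I can restore transcription and anti-PD-1 sensitivity yet fail to restrain growth, although these thresholds remain inferred.

To set a to zero, add equally expressed D194A, which resembles the knockout transcriptionally. Verify activity through substrate phosphorylation, using lysate dilutions to demonstrate sensitivity below 10%. Check localization and partner binding so that S is plausibly preserved.

Then calculate R for each outcome, using logs for expression. High R for both mutants supports kinase independence. High R for K78I alone suggests that little activity is needed, and low R for both suggests that more is required.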